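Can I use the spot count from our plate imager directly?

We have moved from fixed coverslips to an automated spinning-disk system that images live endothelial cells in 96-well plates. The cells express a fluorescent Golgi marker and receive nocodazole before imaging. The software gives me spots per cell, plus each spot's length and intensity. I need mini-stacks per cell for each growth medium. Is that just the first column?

Convert each spot's length into a stack count, then sum those counts per cell. Use n = max(1, round(L/l)), where L is blur-corrected length and l is single-stack length, initially 0.6 μm until you calibrate it.

Around half the spots in nocodazole-treated endothelial cells may be two joined stacks, which your imager scores once. That would leave counts a third too low and content per stack 1.5 times too high.

Findings vary between labs, so measure the paired fraction in each medium and verify some long spots by super-resolution.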